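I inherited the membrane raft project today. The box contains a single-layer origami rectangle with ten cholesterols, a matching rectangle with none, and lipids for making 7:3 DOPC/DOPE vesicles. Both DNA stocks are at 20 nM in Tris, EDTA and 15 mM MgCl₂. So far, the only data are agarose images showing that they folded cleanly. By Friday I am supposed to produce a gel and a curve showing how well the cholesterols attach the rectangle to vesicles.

My instinct is to keep the storage buffer, but its magnesium can glue DNA to the headgroups and inflate my curve. Could I outcompete it with NaCl? That might work in the tube, but sodium will spread out of the wells, and our usual running buffer could bring the adsorption back. I need magnesium out of the DNA, vesicles, agarose and tank.

First, I will exchange both stocks into 50 mM HEPES, 500 mM NaCl, pH 7.6, letting sodium stabilize the fold. Merely diluting to 4 nM would leave 3 mM magnesium. I will therefore prerinse 100 kDa filters and do five 400 µL washes, each for about two minutes at 1,500 × g.

Next, I will image the rectangles by atomic force microscopy. Other groups' results are mixed and the evidence is only qualitative, so anyone using this needs to check their own structure. If mine deteriorates, I will raise the NaCl before restoring the minimum magnesium, redoing the bare control after each change.

Then I will make vesicles in the exchange buffer and mix 4 nM anchored rectangle with 0, 10, 25, 50, 250 and 500 µM lipid. The bare rectangle gets 0 and 500 µM. I will start with an hour at room temperature and go longer if binding keeps climbing.

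The 1.5% gel and tank both get 20 mM Tris, 10 mM acetic acid, 0.5 mM EDTA, pH 8.3. I will run at 65 V for 90 minutes in ice water, then plot 1 − I/I₀, dividing each free-band intensity I by the zero-lipid intensity I₀.

I will believe the curve only if the bare rectangle ignores the vesicles and the anchored band is defined and shifts progressively. Repeating the bare lanes with 10 mM MgCl₂ throughout will estimate the artifact. Even a clean curve will show association without proving insertion.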